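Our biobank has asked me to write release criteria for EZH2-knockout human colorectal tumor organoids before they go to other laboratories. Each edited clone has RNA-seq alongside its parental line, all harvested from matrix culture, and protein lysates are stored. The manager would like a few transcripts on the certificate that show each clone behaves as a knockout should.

HOX induction is the tempting criterion, but it could reject sound clones. In mouse lung adenocarcinoma, Ezh2 loss activates Hox genes in monolayers, while tumoroids and tumors leave them off. The tumoroids retain H3K27me3 at those promoters, and lineage genes that shed it, such as Foxp2, respond instead. Whether human colon behaves alike needs checking, especially as it normally expresses some HOX genes.

I will base release on absent EZH2 protein and lowered global H3K27me3. I will then inspect unfiltered HOX counts and list genes silent in both parent and clone as unexpressed, ignoring their ratios.

Transcript markers must come from the format we ship. I will map H3K27me3 in the organoids and select genes that lose at least half their peak signal and rise with log fold change above 0.5 at FDR below 0.05, ideally also in separately analyzed xenograft cells. Active EZH2 should repress them again, whereas a catalytic mutant should not. The certificate will state the matrix and medium, because recipients growing cells on plastic may see different genes respond.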